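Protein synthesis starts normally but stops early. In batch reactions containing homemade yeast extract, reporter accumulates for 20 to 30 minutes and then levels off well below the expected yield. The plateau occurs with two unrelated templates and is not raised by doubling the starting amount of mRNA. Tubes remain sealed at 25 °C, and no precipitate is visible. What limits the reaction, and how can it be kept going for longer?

The likeliest limit is energy supply. Yeast extracts consume ATP and GTP independently of translation, and as creatine phosphate is spent, the released phosphate ties up magnesium. The same plateau with two templates and twice the mRNA fits this well.

The quickest test is to split a reaction just as it slows, at about 20 minutes, give each portion one addition, and follow the reporter for another 40 minutes. Include a portion given the same volume of buffer. In order of likelihood:

- If another 15 to 20 mM creatine phosphate restarts synthesis, fuel is running out. Start with 25 mM and feed before the plateau. If fresh creatine kinase is also needed, replace the stock and use about 0.2 mg/mL.
- If an extra 1 to 2 mM magnesium acetate helps, alone or with fuel, phosphate accumulation is probably contributing. Add the magnesium with the feed, since too much at the start inhibits translation.
- If fresh mRNA restarts it, the message is being degraded. This is less likely, but doubling an already saturating dose doesn't exclude it. Add RNase inhibitor and check the cap and poly(A) tail.
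- If amino acids help, raise each to 0.1 to 0.3 mM.
- If only fresh extract works, translation factors are probably losing activity. Try 20 °C and fresh DTT, and prepare the next batch quickly with protease inhibitors.

Include one portion given fuel, kinase and magnesium together, because limits often overlap. An ATP assay on quenched samples at 0, 15, 30 and 60 minutes will show whether depletion precedes the plateau. Also add cycloheximide to one portion: a falling signal means reporter decay is masking continued synthesis.

If feeding buys only a short extension, move to continuous exchange. Put the reaction in a 10 kDa dialysis cup against at least ten volumes of matching buffer, salts, amino acids, nucleotides and creatine phosphate. This supplies fuel while removing phosphate and can sustain synthesis for hours.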